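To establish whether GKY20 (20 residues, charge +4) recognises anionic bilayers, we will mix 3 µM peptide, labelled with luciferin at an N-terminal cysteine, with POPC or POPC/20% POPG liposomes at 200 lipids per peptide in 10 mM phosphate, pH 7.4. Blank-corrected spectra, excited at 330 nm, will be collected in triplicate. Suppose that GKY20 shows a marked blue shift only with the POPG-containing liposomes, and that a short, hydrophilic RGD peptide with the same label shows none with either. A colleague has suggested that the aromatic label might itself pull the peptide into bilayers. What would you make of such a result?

Your colleague's concern is reasonable in principle, since an aromatic label can add membrane affinity to a short peptide. To explain your result, though, it would have to drive binding specifically to POPG-containing bilayers. Both liposome preparations offer essentially the same hydrophobic interior, so a label acting as an anchor should also give a shift with POPC, and probably with the RGD peptide. You see neither, even at 600 µM lipid. Luciferin is also small and neutral to partly anionic at this pH, so it has no electrostatic reason to prefer POPG. It could modestly strengthen binding once the peptide reaches the surface, which would matter for an exact affinity but would not create the selectivity.

I also considered whether the dye could simply be responding to the liposomes, through scattering or the lower pH near an anionic surface. Blank correction and the unchanged RGD spectrum argue against an optical or bulk effect, and sensing surface pH would itself require GKY20 to be at the membrane.

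I would take the result as good evidence that GKY20 preferentially associates with anionic bilayers, with its +4 charge providing the attraction and the N-terminal label entering a less hydrated environment. The controls adequately answer the suggestion that the tag is responsible. State the conclusion for 10 mM phosphate, since physiological salt would probably weaken the attraction, and describe POPC as showing no detectable binding, since weak surface contact might leave the spectrum unchanged.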